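A reagent that disturbs two contributors to one measurement makes them look like one. Catalase is added to honey to remove peroxide, but can also weaken another antibacterial component, methylglyoxal, by an uncertain mechanism. Calling all the lost activity peroxide therefore overstates the share that peroxide holds.

Likewise, an inhibitor of amyloid cluster formation on fibrils can also disarm clusters that arose in solution. When membrane damage disappears, both populations are assigned to fibrils. In each case, subtraction removes more than was intended.

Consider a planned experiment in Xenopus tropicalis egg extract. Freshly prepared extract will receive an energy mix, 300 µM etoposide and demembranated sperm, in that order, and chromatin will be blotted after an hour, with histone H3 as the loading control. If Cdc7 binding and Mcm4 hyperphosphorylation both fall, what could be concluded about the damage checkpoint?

Treatment overlaps nuclear assembly, so any assembly defect joins the signalling effect in the subtraction. The checkpoint corresponds to peroxide and assembly to methylglyoxal, and the checkpoint could be wrongly credited with removing Cdc7.

In Xenopus laevis, early etoposide can trap topoisomerase II on decondensing chromatin, stunt nuclei and lower Cdc7 without checkpoint involvement. The Mcm4 decline probably requires this plus checkpoint-driven dephosphorylation. Findings conflict even there, so in tropicalis it remains a suspicion.

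Before concluding anything, time nuclear formation by microscopy. Compare immediate addition with addition after assembly, starting near 30 minutes, each with and without 5 mM caffeine. If early treatment alone gives small nuclei and caffeine-resistant Cdc7 loss, adopt the later time.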